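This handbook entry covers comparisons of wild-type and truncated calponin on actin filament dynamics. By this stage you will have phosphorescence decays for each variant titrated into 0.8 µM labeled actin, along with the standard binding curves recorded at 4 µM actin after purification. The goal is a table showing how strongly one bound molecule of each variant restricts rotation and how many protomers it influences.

1. Remeasure every variant's binding by cosedimentation at 0.8 µM actin, using the spectroscopy's label, stabilizer, buffer, temperature and titration range. Apparent Kd and Bmax can shift with actin concentration, even after depletion correction, and one variant's agreement cannot vouch for another.

2. Spin five times the standard volume so that the pellets remain measurable.

3. Calculate v, bound calponin per protomer, from these pellets only. A twofold overestimate would halve the apparent effect of each molecule.

4. Compare v with the 4 µM prediction. Discrepancies are sparsely documented and unexplained, so never apply a blanket correction.

5. Turn initial and final anisotropies into angular amplitudes with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 describes bare actin. Cooperativity requires a clearly better fit than a straight line.

6. Tabulate θ0 − θsat and n, the approximate protomers influenced, separately, because the initial effect per molecule is their product.

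7. Check turbidity and FRET between separately labeled filaments against a 20 mM MgCl2 positive control, because bundling also restricts motion. FRET can miss loose bundles.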